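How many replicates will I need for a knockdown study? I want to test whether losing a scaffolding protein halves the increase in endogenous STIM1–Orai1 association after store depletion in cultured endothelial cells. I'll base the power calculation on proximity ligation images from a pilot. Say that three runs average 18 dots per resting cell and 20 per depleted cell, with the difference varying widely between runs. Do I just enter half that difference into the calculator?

Settle the readout first, because your sample size depends on it. Store depletion can increase the size of these dots while leaving their number apparently unchanged, so you could be budgeting around a measure that misses the response. Counts do respond well in some labs, and nobody knows why results differ. Let your own pilot decide.

Provided that the images are unsaturated, amplification was matched and single-antibody controls are clean, extract count, intensity and mean dot area (total dot area divided by count) per cell. Average each by condition within each run. Choose the measure that most reproducibly distinguishes depleted from resting cells, and keep the others for reporting.

For 80% power at a two-sided 5% level, you need roughly n = 16 × (s/d)² independent replicates per group. Here, s is the between-run standard deviation of the depleted-minus-resting response, and d is half its mean. Three runs estimate s poorly, and area or intensity needn't scale with complex number, so allow extra.

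If nothing responds, check the stimulus, antibodies and saturation. Otherwise, power the study on your chosen measure.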